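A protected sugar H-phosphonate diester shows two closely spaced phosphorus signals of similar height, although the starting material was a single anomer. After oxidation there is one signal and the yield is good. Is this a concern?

No, that is exactly what you should see. The phosphorus in an H-phosphonate diester with two different ester groups is a stereocentre, and the coupling normally forms both configurations in similar amounts. Because the sugar is chiral, these are diastereomers with slightly different shifts, even when the anomeric centre is completely pure. Oxidation to the phosphodiester makes the two non-bridging oxygens equivalent, so the stereocentre disappears and both isomers give the same product.

An anomeric mixture would survive oxidation and would usually still give two signals, so one peak in good yield is reassuring. Your routine proton spectrum of the product will confirm it, with a single anomeric signal for that sugar, typically a doublet of doublets from coupling to H-2 and phosphorus. Some doubling of the proton and carbon signals in the intermediate is also normal.

I am assuming the phosphorus spectrum was proton decoupled. Without decoupling, each diastereomer gives a very wide doublet, with a one-bond coupling of about 700 Hz, which is easy to distinguish from your closely spaced pair.

Carry on as you are, and oxidise promptly without trying to separate the two, since the intermediate is much more easily hydrolysed than the product. The pair also makes a handy reaction monitor: it usually sits around 7 to 10 ppm, and oxidation is complete when it has given way to the single peak near or just below zero.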